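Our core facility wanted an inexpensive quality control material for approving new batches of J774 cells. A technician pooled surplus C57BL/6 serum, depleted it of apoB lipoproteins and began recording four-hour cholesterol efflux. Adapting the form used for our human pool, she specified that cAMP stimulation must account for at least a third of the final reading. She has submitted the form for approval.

This rule would probably reject good cells. With mouse serum, anticipate roughly 1 percentage point of ABCA1 efflux (0-2) within a 10-12% total. Her human-derived threshold demands nearly four points, which is severalfold too much. She should approve batches by whether cAMP raises efflux to lipid-free apoA-I severalfold, and use the pool to monitor total efflux. Because the mouse range comes from just one laboratory, she should also establish the pool's own value by subtracting blank-corrected unstimulated efflux from its stimulated counterpart over several runs.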